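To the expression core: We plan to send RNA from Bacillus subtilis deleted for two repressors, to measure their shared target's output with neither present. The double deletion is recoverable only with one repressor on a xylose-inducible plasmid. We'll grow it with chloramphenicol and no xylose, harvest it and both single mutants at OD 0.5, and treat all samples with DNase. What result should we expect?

Reply: Growth phase often confuses such comparisons, but your matched exponential harvest should cover that. I'm more interested in the construction aid that stays in the measured cells. Something needed to make a strain may be unnecessary afterwards, and switching it off seldom removes all its effects.

Here, leaked repressor could hold the transcript near its level in the single mutant that retains that gene. Chloramphenicol and plasmid burden could move it either way. You might therefore see little extra derepression and wrongly dismiss one repressor.

The finished mutant may live without its plasmid, so try curing it before sending RNA. Freeze a stock, then dilute several cultures 1:1,000 daily in rich medium without chloramphenicol or xylose. Replica plate colonies from each passage and keep the earliest sensitive clones. Confirm both deletions and plasmid loss by PCR. Sequence the parent, intermediate and cured clones, and test any extra mutation by restoring that gene and by disrupting it alone in the parent. If the clones are healthy without suppressors, send their RNA alongside plasmid-free wild type and single mutants, all grown without antibiotic or inducer.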